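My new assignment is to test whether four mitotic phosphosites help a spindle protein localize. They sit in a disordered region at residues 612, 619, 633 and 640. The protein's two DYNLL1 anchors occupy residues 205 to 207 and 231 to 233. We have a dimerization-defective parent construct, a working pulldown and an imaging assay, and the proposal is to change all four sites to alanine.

I would worry if a substitution fell within a DYNLL1 footprint, meaning the anchor, at least five residues upstream and a small margin downstream. Alanines there can weaken binding despite an intact anchor, and losses add across motifs, so such sites need separate tests, singly and combined. Here the nearest site is almost 400 residues beyond the second anchor. None touches either bound strand, and there is nothing to set aside. I will make the four-alanine mutant as proposed and compare its expression, binding and localization with the parent.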